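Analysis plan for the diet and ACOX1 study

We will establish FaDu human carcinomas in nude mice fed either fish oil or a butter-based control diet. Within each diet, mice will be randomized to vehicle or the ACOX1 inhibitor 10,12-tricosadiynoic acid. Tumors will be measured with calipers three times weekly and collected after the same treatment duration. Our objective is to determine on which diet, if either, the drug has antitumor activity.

Each caliper reading arises from everything beneath the skin, including living cells, necrosis and liquid. In FaDu tumors on fish oil, this drug leaves that reading without detectable change while reducing non-necrotic cancer cells in sections. On butter, neither measure shows a response. We will therefore analyze cell counts and size as paired endpoints.

Tumors will be fixed in 4% paraformaldehyde, and 5 µm paraffin sections will be stained for pan-keratin to identify cancer cells and with Hoechst 33342 to identify nuclei. An analyst unaware of allocation will count non-necrotic, keratin-positive cells in QuPath on whole-section 20× scans.

Drug will be compared with vehicle within each diet, because fish-oil tumors are already less cellular. They also tear more easily, which might exaggerate a difference. We will tabulate tears by arm and recut wherever damage tracks the effect.

A reduction that persists in intact sections at several depths will be reported as drug activity in sections, beside the size result, whether or not the volumes differ.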